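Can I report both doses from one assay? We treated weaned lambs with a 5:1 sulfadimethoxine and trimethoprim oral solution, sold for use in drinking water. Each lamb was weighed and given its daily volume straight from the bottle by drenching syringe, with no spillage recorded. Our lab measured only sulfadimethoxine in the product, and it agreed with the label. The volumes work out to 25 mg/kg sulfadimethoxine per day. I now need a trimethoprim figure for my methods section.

Use the labelled ratio and report 5 mg/kg trimethoprim per day, which is your 25 mg/kg divided by five. You do not need another assay for that statement.

This calculation becomes unreliable when such a product is mixed with water as a concentrated stock and sent through a dosing pump and pipes. Much of the trimethoprim can then go missing, probably by coming out of solution, although sulfadimethoxine reaches the trough near target. Anyone dosing that way has to measure each ingredient where the animals drink.

Your solution went from bottle to syringe to mouth. Whatever use it was sold for, the lambs swallowed it in its manufactured proportions.

In your methods, give the product strength, the volume per kilogram and the route. Say that sulfadimethoxine content was confirmed analytically and that trimethoprim was calculated from the label. For individual values, multiply mL given by the labelled mg/mL and divide by the lamb's weight.

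Describe these as administered doses. Weaned lambs get very little oral trimethoprim into their blood, so a later claim about its effect would need plasma measurements.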